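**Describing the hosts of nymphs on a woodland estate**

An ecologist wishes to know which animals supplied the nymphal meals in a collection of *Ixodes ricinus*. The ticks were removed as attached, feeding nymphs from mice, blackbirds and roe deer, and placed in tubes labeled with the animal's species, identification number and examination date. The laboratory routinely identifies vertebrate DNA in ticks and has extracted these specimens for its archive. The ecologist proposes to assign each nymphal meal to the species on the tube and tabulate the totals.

The proposed assignment is sound. Uncertainty about feeding stage arises when a host must be inferred from remnant DNA in an unfed adult taken from vegetation. Such a tick may retain DNA from its larval meal across two molts, with or without detectable DNA from its nymphal meal. One detected host could then belong to either stage, and two could represent successive meals. Reports of this persistence are mixed, so those who work with questing adults should test it using ticks of known feeding history.

Here, every nymph was attached and feeding when collected. Both the host and the stage were observed directly, and the analysis proceeds in the ordinary way.

First, confirm the life stage of each specimen and match its tube to the field record. Second, assign its nymphal meal to the animal from which it was removed. No DNA assay is needed for this step.

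Third, total the nymphs from each host species, and divide each total by the number of nymphs collected. These fractions describe the composition of the collection.

Fourth, report how many animals of each species were examined, including those without ticks. Divide the nymphs from a species by the number of animals examined to obtain its mean burden. Give the dates and search procedure as well, since a whole mouse is more easily searched than a whole deer.

Finally, keep the conclusion within the sampling design. The totals depend on which animals were caught, so extending them to the entire estate would require information on host abundance.

The table can be headed "Hosts of feeding nymphs" without any adjustment for earlier meals. Even if an archived extract later revealed a second species, the animal on which the nymph was feeding would remain known. Records of this kind are the independent evidence that surveys of questing adults need.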